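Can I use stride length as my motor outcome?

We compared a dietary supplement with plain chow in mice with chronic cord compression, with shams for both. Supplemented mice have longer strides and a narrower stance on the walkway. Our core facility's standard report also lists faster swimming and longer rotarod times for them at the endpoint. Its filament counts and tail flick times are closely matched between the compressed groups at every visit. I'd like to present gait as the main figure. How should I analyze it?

Best answer: The closely matched touch and heat responses are the useful detail here, and they mean you can read your gait data in the usual way.

Footprints become misleading after cord compression when an intervention leaves one group more sensitive to pain. Those animals may shorten and widen their steps to protect themselves, appearing more disabled despite having better motor capacity. Your groups show no such sensory difference at any visit, and the pool and endpoint rotarod favor the same group as the walkway. There is no conflict to resolve.

Average the valid runs for each mouse at each visit, so that the animal is your experimental unit. Analyze stride length and stance width with a mixed model containing diet, surgery, time and their interactions, with mouse as a random effect. Make the ordinary checks on walking speed and body size, and give differences with confidence intervals.

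Go ahead with gait as the main figure, describe it as a motor outcome, and include the facility's other measurements as supporting data.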